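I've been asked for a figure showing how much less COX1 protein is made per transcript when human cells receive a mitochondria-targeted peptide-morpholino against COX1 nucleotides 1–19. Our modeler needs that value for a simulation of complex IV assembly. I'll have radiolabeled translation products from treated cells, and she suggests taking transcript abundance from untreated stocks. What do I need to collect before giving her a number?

I must measure COX1 mRNA in the treated cells, alongside protein labeling. In one human line this blocker rapidly depletes the transcript, so untreated abundance could exaggerate the defect per message. I'll include a nonblocking internal-site conjugate, against nucleotides 181–199. Whether lost translation or 5′ binding causes the depletion is unsettled. Ribosome inhibitors give different results between labs, so I'd test any in our cells, without calling the loss an artifact if a drug spares the RNA. She'll get synthesis fold change divided by mRNA fold change, with both also listed separately.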